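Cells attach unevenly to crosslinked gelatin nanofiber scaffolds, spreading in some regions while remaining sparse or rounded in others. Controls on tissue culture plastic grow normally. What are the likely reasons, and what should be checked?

Uneven crosslinking is the best bet, since it changes local stiffness and fiber structure. Check these in order:

1. Fibers may have fused or dissolved in patches. Compare regions of a cell-free scaffold after overnight incubation in medium. If they differ, crosslink mats of uniform thickness with both faces exposed, keeping humidity low for vapor treatments.
2. Residual crosslinker may be toxic, which shows as dead patches on live/dead staining. Quench glutaraldehyde with 0.1 M glycine for an hour and wash overnight.
3. Wetting or seeding may be uneven, giving patchy nuclear staining two hours after seeding. Presoak in medium, hold mats flat with rings, and let cells attach in a small volume before topping up.

If cells are alive but rounded on intact fibers, try coating with 10 µg/mL fibronectin.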